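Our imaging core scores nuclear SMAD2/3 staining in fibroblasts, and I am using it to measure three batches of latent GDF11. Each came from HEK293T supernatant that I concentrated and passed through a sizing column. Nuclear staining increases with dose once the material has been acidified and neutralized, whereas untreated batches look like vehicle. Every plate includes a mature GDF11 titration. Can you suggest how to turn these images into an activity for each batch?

Repeat the plate with paired wells, adding 100 nM GASP1 to one of each pair to block GDF11 selectively. TGFβ and activins also send SMAD2/3 into the nucleus, so an acid-activated host protein could reproduce your whole pattern and inflate the estimate.

Include an identically purified empty-vector supernatant and plain buffer, both held at pH 2.5 for an hour and neutralized alongside your batches. Make sure GASP1 returns a comparable GDF11 standard to baseline.

Below saturation, translate each nuclear score into GDF11 equivalents before doing any subtraction. Then report (unblocked equivalents − blocked equivalents) × dilution as GASP1-sensitive activity. Trust it if dilutions agree, standard added to the treated mock is recovered, and the activity remaining with GASP1 resembles that mock. A batch that is mostly resistant needs more purification.

Finally, omit acid and use cells transfected a day ahead with TLL2, a protease that activates the complex, allowing time for cleavage. Include mock, GASP1 and cells lacking TLL2. Evidence for the background is sparse and comes from reporter assays, so let these controls establish its size in fibroblasts.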